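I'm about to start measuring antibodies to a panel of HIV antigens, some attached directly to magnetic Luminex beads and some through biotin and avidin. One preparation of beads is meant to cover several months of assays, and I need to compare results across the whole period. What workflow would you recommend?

Try freezing single-use aliquots at −80°C immediately after coupling, because weeks of refrigeration can push signals either way, especially for biotinylated antigens. The beads tolerate one thaw when blocked and stored in PBS (pH 7.4) with 0.1% BSA, 0.02% Tween-20 and 0.05% sodium azide.

To confirm a benefit, refrigerate some too. Compare both on one plate, using triplicate dilutions of freshly thawed control serum, at 24 hours for freezing damage and at four to six weeks for drift. Add freshly coupled beads to the later plate as the reference, and adopt the frozen aliquots if they match it better.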